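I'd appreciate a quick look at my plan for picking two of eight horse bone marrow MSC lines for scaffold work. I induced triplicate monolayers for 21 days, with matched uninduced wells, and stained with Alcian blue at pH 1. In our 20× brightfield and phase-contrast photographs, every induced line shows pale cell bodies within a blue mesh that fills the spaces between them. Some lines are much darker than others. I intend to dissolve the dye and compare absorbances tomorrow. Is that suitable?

Yes, go ahead with the extraction. Total dye misleads when some lines hold their colour inside the cells, because these can read as high as lines that lay down matrix. Your photographs show pale cells with blue between them in all eight lines, so your absorbances will reflect deposited matrix.

1. Rinse all wells in the same way to remove unbound dye, taking care not to lift the layers.
2. Add an equal volume of 6 M guanidine hydrochloride to each, seal the plates, and rock them until the colour has dissolved, allowing the same time throughout.
3. Read equal aliquots at about 600 nm against a guanidine blank. Dilute any that exceed the linear range and correct for the dilution.
4. Subtract each line's mean uninduced reading from its mean induced reading, and take the two largest reproducible increases. If second and third place are within replicate variation, either is a fair choice.

As with any monolayer screen, confirm the chosen pair after four weeks in scaffolds, using safranin O and immunostaining for type II collagen.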